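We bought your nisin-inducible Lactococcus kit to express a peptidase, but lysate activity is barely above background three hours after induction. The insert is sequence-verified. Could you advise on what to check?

Please check the host first, since the nisin promoter needs nisRK. NZ9000 and NZ3900 work, but plain MG1363 won't induce.

Next, suspect the nisin. Make a fresh stock in 0.05% acetic acid and try 0, 0.1, 1, 5 and 10 ng/mL at OD600 0.4 in GM17 at 30°C. Many powders are only 2.5% nisin, so correct for that. Include a reporter control if available.

Run soluble and pellet fractions on SDS-PAGE after bead beating, as Lactococcus resists lysis. With no band, check the start codon's position and codon usage. If it's insoluble, use less nisin at 20 to 25°C. If it's soluble but inactive, omit EDTA and protease inhibitors, check assay pH, and try 0.1 mM zinc, cobalt or manganese. If there's a signal peptide, assay the medium too.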